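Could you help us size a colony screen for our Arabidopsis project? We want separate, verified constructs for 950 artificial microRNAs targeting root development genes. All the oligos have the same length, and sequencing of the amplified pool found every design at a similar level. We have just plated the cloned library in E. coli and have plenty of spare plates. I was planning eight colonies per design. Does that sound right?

Measure the plated library before committing. Even amplicons can become very uneven clones, so provisionally allow for missing half your constructs. Losses are poorly predictable and may be much smaller.

Harvest spare plates carrying many times your intended pick, and sequence the plasmids to get each design's frequency, p. Estimate the clean, readable fraction u and error-free fraction q from pilot clones. Set your pick count N using the mean of 1 − (1 − u·p·q)^N over all 950 designs, scoring undetected ones as zero.

Reorder badly depleted designs in a smaller pool, because more colonies will rarely rescue them.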